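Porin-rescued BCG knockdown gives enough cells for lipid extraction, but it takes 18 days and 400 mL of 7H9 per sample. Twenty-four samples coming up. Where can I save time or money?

The biggest saving is probably smaller cultures. About 50 mL at OD600 0.8 usually supplies enough lipid for TLC or LC-MS, and would cut your total from 9.6 litres to 1.2. Extract one eighth of an existing sample first to check that your weakest lipid of interest is detectable.

1. If this is an ESX-5 knockdown and much of the 18 days is lag, try homemade 7H9 without copper and zinc, keeping the iron. Either metal can inhibit such porin strains in M. tuberculosis, even unrepressed, and possibly in BCG. Compare small cultures first, since omitting metals can also slow growth and lower yield.

2. Build biomass before repressing, if you currently repress from inoculation. Grow unrepressed starters to OD 0.8, dilute to 0.05 to 0.1 with ATc, and try harvesting after five to seven days. Confirm depletion and the lipid phenotype against an 18-day sample, since older lipids take several doublings to dilute out.

3. Make your own supplement, usually the main expense. Filter-sterilise 5% BSA, 2% glucose and 0.85% NaCl, and use it at 10%. Check growth first if you normally use OADC, and keep one recipe throughout because oleate affects lipid profiles.

4. If cultures are static, shake them at about 100 rpm with plenty of headspace.

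5. Run two overlapping batches of twelve with every condition in each, then freeze the washed pellets at -80°C and extract together.

If you need more material for a minor lipid, use 100 to 200 mL for comparisons and keep 400 mL for purification. Harvest into preweighed glass tubes so that you can load by dry weight.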